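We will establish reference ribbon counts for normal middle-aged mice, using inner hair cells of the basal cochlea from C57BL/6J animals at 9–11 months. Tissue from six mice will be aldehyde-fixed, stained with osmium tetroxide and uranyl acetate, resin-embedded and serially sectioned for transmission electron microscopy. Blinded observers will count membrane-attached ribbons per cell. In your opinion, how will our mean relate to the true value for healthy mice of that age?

I picture myself as an inner hair cell at the base of this cochlea. In my last minutes, I lose my blood supply and wait for fixative, and my afferent terminals may swell. Could that remove my ribbons? They are stable, anchored structures, and with prompt perfusion through the cochlear windows I would expect very few to disappear. Once I am fixed, a complete section series should find nearly all of them, so preparation is unlikely to shift the count much.

What matters more is my condition before the dissection begins. As a C57BL/6J cell, I carry the ahl variant of Cdh23, which affects the cadherin in my tip links. My animal begins losing high-frequency hearing at roughly three to six months, and the damage spreads from the base towards the apex. By 9 to 11 months, many neighbouring outer hair cells are gone, I have probably lost a good share of my afferent synapses, and at the extreme base I may be dead myself. If I survive, the observers will accurately count ribbons in a cell from a degenerating region. Counting only survivors will also hide the worst of the loss.

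Is that large enough to matter? A healthy inner hair cell has roughly 10 to 20 ribbons, depending on position, and a good-hearing strain loses only a modest fraction by this age. Here I would expect a further deficit of several ribbons per cell, roughly a quarter to a half, varying strongly with distance from the base.

I therefore expect your mean to underestimate the value for healthy middle-aged mice, and to describe C57BL/6J with early hearing loss. For a normal reference, I would use age-matched CBA/CaJ or Cdh23-corrected C57BL/6 mice, confirm high-frequency hearing with brainstem responses and otoacoustic emissions, and sample a defined frequency position.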